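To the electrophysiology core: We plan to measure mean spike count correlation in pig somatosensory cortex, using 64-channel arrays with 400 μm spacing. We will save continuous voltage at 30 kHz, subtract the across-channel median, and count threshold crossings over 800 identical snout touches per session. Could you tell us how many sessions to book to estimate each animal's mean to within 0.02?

Too few trials is the usual concern, but 800 repeats give a reasonably precise estimate within each session. Before booking, though, consider that you will measure agreement between detectors that sit in one conducting medium and accept any sufficiently large excursion as an event. A disturbance reaching several such detectors adds the same false events to each tally, and repetition only makes the biased answer more precise.

Your median removes the voltage common to the whole array, leaving whatever is shared by smaller groups of electrodes. If that supplied a tenth of each channel's events, with Poisson-like counts, a true correlation of 0.10 would read about 0.19. You would miss by over four times your tolerance, however many sessions you booked.

In macaques, shared background can inflate correlations even at 400 μm and after median subtraction, while waveforms look normal. The evidence is limited, and in pigs this is a suspicion, so book one pilot first. For each pair, find the fraction of crossings coinciding within ±0.5 ms. Chance is about the partner's rate times 1 ms.

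If there is a widespread excess, whiten across channels before thresholding. Apply ZCA whitening once, mark events beyond 3σ, and re-estimate the covariance from the unwhitened voltage with those events excluded. Whiten the full recording with the new matrix and detect negative crossings, starting at 6σ of the whitened background. The excess should largely vanish while most channels keep their rates. Then calculate your booking from the variability of a few sessions processed this way.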